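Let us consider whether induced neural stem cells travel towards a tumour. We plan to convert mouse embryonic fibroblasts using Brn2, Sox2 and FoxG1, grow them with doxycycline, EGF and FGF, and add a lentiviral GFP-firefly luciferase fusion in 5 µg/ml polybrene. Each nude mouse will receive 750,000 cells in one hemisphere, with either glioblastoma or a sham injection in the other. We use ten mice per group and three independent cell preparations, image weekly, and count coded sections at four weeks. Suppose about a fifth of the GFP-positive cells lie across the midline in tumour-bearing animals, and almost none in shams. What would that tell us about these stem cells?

The opposite-hemisphere assay was developed with established neural stem cells. It relies on the labelled population being neural, staying motile after grafting, and keeping its label to itself. Converted fibroblasts need examining on each point.

Identity comes first, because conversion is incomplete and the lentivirus will also label leftover fibroblasts. To explain the result, these would have to make up a fifth of the surviving graft and nearly all cross the brain. Primary embryonic fibroblasts senesce and compete poorly with neural precursors expanding in EGF and FGF, and grafted fibroblasts tend to remain near the injection site. They are therefore an unlikely source of so many distant cells in an expanded culture.

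Induced cells may also depend on doxycycline, and could differentiate once grafted without it. That would probably reduce migration in both groups, so it cannot readily manufacture the contrast. A tumour might favour the survival or division of cells that arrive, inflating the fraction, but turning almost none into a fifth would require very strong selection. Some enrichment is plausible, whereas a complete explanation is less so.

Finally, GFP could appear in host cells through viral carry-over or engulfment. Washed, passaged cells carry little infectious vector, and engulfed protein is degraded, so neither should yield a large population of intact fluorescent cells a hemisphere away.

The result would thus be good evidence that these induced neural stem cells are tumour-tropic, with a substantial subset travelling towards glioblastoma in a way that injection injury alone does not provoke. Clustering around the tumour and a trail along the corpus callosum would be expected, and neural marker staining would show what the cells have become. The fifth describes cells present at four weeks, rather than a fifth of the 750,000 injected, and it does not establish the attracting signal or any therapeutic benefit.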